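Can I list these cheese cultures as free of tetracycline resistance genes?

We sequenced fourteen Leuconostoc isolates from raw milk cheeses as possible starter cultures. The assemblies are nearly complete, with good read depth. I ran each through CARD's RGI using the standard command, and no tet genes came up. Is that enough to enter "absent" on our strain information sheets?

Entering "absent" now could clear a strain that carries one. RGI hides matches below each gene's bitscore cutoff, and a few substitutions can put an intact gene there, however good your assembly is.

Repeat `rgi main` with `--include_loose`. Whatever their category, shortlist hits with at least 80% protein identity and 80–120% of reference length, aligned over most of the reference. These thresholds are unvalidated, so inspect borderline matches. Also run ResFinder on all fourteen, keeping imperfect matches, and settle disagreements by direct alignment. If nothing survives, enter "not detected" with versions and thresholds.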